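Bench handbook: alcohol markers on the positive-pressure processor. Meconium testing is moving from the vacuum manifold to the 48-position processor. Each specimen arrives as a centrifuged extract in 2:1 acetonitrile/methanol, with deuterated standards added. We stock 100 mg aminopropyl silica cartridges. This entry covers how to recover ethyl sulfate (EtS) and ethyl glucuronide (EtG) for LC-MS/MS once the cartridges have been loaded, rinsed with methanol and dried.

1. Collect EtS with 1 mL of fresh 5:95 ammonium hydroxide (25%)/acetonitrile. Acetonitrile leaves EtG and interferences bound, whereas methanolic ammonia releases them too.
2. Only then pass 1 mL of 1% formic acid in methanol and 1 mL methanol to waste. This removes interferences while EtG stays. Dry for 3 minutes.
3. Collect EtG separately with 1 mL of 3% formic acid in methanol, which is strong enough to release it.
4. Evaporate the fractions apart, because mixing them wet forms signal-suppressing ammonium formate.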